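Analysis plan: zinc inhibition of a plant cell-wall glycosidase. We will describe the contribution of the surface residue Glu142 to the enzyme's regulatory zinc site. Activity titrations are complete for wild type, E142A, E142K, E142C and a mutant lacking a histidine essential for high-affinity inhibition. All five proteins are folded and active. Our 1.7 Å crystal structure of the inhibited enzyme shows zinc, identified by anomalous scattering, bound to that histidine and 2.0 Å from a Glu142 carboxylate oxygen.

Ligand assignments become doubtful when a contact is only modelled, alanine is silent, and modest lysine or cysteine effects are offered as support. Here the contact has been observed directly, so we will treat Glu142 as a ligand and analyse the mutants as usual. We will fit each titration, use the histidine mutant to identify background inhibition, and report the high-affinity IC50 and inhibited fraction relative to wild type. Because findings on such substitutions vary between labs, we will check any shifts with an independent protein preparation.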